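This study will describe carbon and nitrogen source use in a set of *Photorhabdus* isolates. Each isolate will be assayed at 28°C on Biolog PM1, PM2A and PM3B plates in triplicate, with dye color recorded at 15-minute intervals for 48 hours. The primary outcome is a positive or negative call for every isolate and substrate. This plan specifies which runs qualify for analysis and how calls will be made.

**Eligible runs.** Plates must be inoculated in ammonium-free M9. The customary IF-0a is reported to inhibit growth and respiration in this genus, and background subtraction cannot recover a suppressed signal.

The base will contain 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ and 1× Dye Mix A, at pH 6.8. Carbon assays will include 0.05% Casamino Acids, while nitrogen assays will instead include 20 mM D-mannose. Wells will receive 100 µL of an 85% transmittance suspension diluted a hundredfold.

**Validation.** Because the supporting evidence covers few strains, a pilot will compare the two fluids with equal dye and inoculum and both supplements present. Weaker color in IF-0a will be attributed to the fluid. Glutamate against no nitrogen will serve as the nitrogen check. Ammonium is unsuitable because previously tested strains could not use inorganic nitrogen.

**Scoring.** A positive call requires replicate curves consistently above their own plate's negative control, and will denote respiration only. Uniformly weak plates will be investigated before any negatives are assigned.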